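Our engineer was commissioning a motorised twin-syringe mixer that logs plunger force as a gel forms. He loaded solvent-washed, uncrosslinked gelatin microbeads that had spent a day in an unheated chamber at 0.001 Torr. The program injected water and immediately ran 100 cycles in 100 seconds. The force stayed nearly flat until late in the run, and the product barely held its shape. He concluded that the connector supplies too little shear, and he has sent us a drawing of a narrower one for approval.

The day at 0.001 Torr is what stands out. Even unheated, high vacuum makes gelatin beads slow to wet, so the motor probably delivers much of its shear before their surfaces can bond. The trace therefore cannot convict the connector.

He should hydrate this powder for 60 minutes and rerun the same program with the same trapped air. A firmer gel would implicate hydration. If the machine must start immediately, he should supply beads air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, with no vacuum finish.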